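# Segmenting movement tracks with a hidden Markov model

## Where Gaussian emissions fail

In *C. elegans* centroid tracks at one frame per second, expect Gaussian emissions to give states lasting only seconds, whereas the Student's t procedure below gives bouts of a minute or two. The Gaussian failure rests on bench experience.

With Gaussians, one sufficiently extreme frame can outweigh any fixed switching penalty. Student's t with a shared covariance bounds that influence. Outliers may explain the fragmentation, but this hasn't been shown. Gaussians might instead follow real pauses and reversals, which this procedure would smooth over.

## Reversals, speed and acceleration

Changes in centroid direction are almost entirely reversals, and angles scatter at low speed. These features are a workable alternative to turning angle:

- Flag a reversal (r = 1) when successive velocities satisfy v₁·v₂ < 0.
- Compute acceleration as (v₂−v₁)/Δt and travel direction from v₁+v₂. Swap sum and difference for reversals.
- Keep speed, acceleration magnitude and radial (sideways) acceleration.

Transform those three by asinh(value/scale), with scales near 1 µm/s and 1 µm/s². A logarithm leaves speed with a long left tail.

## Fitting with Student's t

Use t emissions with three degrees of freedom. For transformed features x, each state has mean μ, covariance C and reversal probability p:

P(x,r) ∝ pʳ(1−p)¹⁻ʳ |C|^(−1/2) (1+q)^(−3)

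Here q = (x−μ)ᵀC⁻¹(x−μ). Treat radial acceleration as having zero mean and no correlation with the other features.

One workable fitting scheme follows.

1. Fix the switching probability near Δt/τ, with τ = 86,400 s.
2. Fit one state, then add states, up to three, by copying the fastest with slightly higher mean speed.
3. After each split, iterate forward-backward, updating p, μ and C while keeping transitions fixed and C pooled.
4. After convergence, relax both constraints for one pass.
5. Keep the fit with the highest excess entropy: the entropy of overall state occupancy minus the mean per-frame state entropy.

The parameter τ sets a penalty, not the bout length. For rapid changes, use 300 s and expect bouts of about half a minute.

## Other animals and frame rates

The t procedure works on wild-type and mutant worms on several foods. Neither it nor the Gaussian failure is established for other species, other frame rates or binned data.

## Choosing the emission

Fit both emissions with identical features, pooled covariance and τ, then watch video at switches. If switches match real brief behaviors, adjust τ to your timescale or add states. Otherwise, if both fragment, check tracking, then try binning frames or raising τ. If neither fragments, Gaussians suffice. If only Gaussians fragment, or you can't check, use t.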